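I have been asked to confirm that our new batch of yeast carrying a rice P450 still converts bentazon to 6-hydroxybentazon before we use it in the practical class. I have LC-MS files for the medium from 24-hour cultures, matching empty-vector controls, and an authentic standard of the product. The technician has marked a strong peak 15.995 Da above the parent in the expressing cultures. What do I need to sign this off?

Could a day in yeast have carried the product on to an acid? That matters when hydroxylation creates a primary alcohol, as it does at an aryl methyl group, because further oxidation can leave no alcohol to detect. But 6-hydroxybentazon is a phenol, so that route is closed. The ordinary search for the hydroxylated product is right. I will extract its ion, match retention time and fragments to the standard, and check that the peak exceeds the empty-vector background. If those agree, I will release the batch as active.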